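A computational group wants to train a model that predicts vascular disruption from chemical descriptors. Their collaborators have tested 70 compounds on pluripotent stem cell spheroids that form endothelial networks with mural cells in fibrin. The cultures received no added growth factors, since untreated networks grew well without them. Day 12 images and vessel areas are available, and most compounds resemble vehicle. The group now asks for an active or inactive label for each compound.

**1. Can compounds that resemble vehicle be labelled inactive?**

They cannot yet. Unsupplemented networks start within spheroids, whereas added VEGF and FGF2 promote outward sprouting. The controls end up much alike, but their drug responses can differ sharply. DAPT, for example, leaves a normal area of thinner, shorter vessels in basal medium, yet abolishes vessels with supplements. The present data could teach the model false negatives. Switching entirely to supplements would understate other effects, such as BMP inhibition, and titrating VEGF may reveal no half-maximal dose. The labels require both media.

**2. What experiment would supply those labels?**

Embed 10–30 small spheroids in each 25 µL gel. Use serum-free Advanced DMEM/F12 containing GlutaMAX, ascorbic acid (60 µg/mL) and aprotinin (5 µg/mL). Induce with CHIR99021 (6 µM) for the first two days only.

From day 2 through day 12, apply every compound with and without VEGF (50 ng/mL) plus FGF2 (20 ng/mL), feeding every third day. Keep both arms and their respective vehicles on one plate. Pilot DAPT (20 µM) as the medium-dependent control and uninterrupted CHIR99021 as the inhibitor for both.

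Photograph sprouts near day 6 and networks at days 12–14. Record area, branch count and mean length, and divide area by the product of the other two to estimate diameter. Flag sheets, rounded cells and missing endothelium separately.

Label a compound active if it differs from its matching vehicle in either arm, using cutoffs from that arm's control scatter. Otherwise, label it inactive at the tested dose. Confirm medium dependence with a compound-by-medium interaction test over independent differentiations.

**3. What should be checked before repeating all 70?**

The approach has little validation across lines or doses, and none in 96-well format. Verify in your intended plates that both media yield networks and that supplements boost early sprouting. Should basal cultures fail, try the minimum supplementation that works.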